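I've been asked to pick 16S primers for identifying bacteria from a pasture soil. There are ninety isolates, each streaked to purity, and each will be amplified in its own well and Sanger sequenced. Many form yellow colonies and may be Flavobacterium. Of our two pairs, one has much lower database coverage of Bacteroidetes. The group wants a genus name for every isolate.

A taxon's share of amplicon reads depends on how well it amplifies relative to everything else in the tube. That is why, in a community extract, a phylum with poor predicted coverage can end up overrepresented: it only has to beat the average. If I were profiling the pasture soil directly, I would compare read shares with group-specific qPCR on the same extracts and allow for errors in either direction.

Here, though, every well holds one pure isolate. No other taxon competes with it, and I am not estimating any proportion from reads. A mismatch may weaken or prevent a product, but there is no share for it to inflate. A qPCR comparison would have nothing to test.

So I'll choose in the ordinary way and take the pair with better coverage, provided its product is long enough for genus assignment. I'll include a no-template control, check for single bands, sequence the products and search the trimmed reads against a curated database. Any isolate that fails gets a second attempt with the other pair.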